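A cAMP reporter is meant to tell me whether a receptor is active, by tracking one messenger in the cell. But I read that some receptors drive both a pathway that raises cAMP and one that lowers it. They can look silent until each pathway is disabled in turn.

Staining for the enzyme glucocerebrosidase has a related weakness. In one dementia, the mature form declines while an unfinished form builds up, so an antibody that binds both can miss the loss. Each readout buries a real effect by adding it to something that behaves differently.

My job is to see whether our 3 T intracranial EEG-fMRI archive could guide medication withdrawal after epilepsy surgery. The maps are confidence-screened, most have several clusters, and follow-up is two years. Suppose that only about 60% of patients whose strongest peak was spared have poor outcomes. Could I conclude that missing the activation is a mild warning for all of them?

That percentage would be a blend too. Like the two pathways or the two enzyme forms, two groups share one readout: patients with no cluster removed, and patients with some activation removed. The first can do consistently badly while the second often does well, possibly because signal loss near electrodes demotes the important cluster. I would understate one group's risk and perhaps keep the other on medication needlessly.

So I'll let a spared peak suggest failure only when no significant cluster was resected. If a weaker cluster was removed, or the cavity overlaps the main cluster with its peak outside but within 2 cm, I'll write "indeterminate". Other labs' results are mixed, so I need to tabulate outcomes for these groups separately before offering any advice.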